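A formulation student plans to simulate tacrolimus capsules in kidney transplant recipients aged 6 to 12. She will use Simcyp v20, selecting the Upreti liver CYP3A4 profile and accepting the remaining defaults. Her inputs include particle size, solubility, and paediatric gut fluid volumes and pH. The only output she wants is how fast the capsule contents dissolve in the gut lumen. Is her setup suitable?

**1. When does this choice of settings cause trouble?**

It does so when the goal is blood exposure after oral dosing. Selecting Upreti leaves intestinal CYP3A4 at the adult level, and tacrolimus AUC in children with kidney transplants is then overpredicted about twofold. For that purpose, one copies the liver ontogeny parameters into the gut, which removes most of the AUC bias but leaves peaks high and troughs a little low. Because labs report differing results, one also checks both gut settings against observed paediatric concentrations.

**2. Does that problem reach the student's output?**

No. She is predicting only dissolution in the lumen, which happens before the drug enters the gut wall and meets CYP3A4. The enzyme curve affects how much absorbed drug survives to reach the blood. It does not decide how quickly the capsule contents dissolve.

**3. What should she do?**

She should give her attention to the formulation and luminal inputs, since those govern her answer. She can leave the enzyme defaults alone and run the dissolution simulation as planned.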